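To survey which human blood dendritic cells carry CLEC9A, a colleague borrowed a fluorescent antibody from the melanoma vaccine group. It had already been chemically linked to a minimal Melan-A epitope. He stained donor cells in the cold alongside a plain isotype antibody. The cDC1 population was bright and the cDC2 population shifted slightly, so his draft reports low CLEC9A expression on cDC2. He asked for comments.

Reporting that shift as expression could assign a receptor to cells that merely bind the attached peptide. A minimal epitope can anchor a conjugate to dendritic cells even in the cold, and a plain isotype cannot reveal this. The evidence is limited to one epitope in mice, so Melan-A on human cells needs its own test.

Most importantly, repeat the survey with peptide-free anti-CLEC9A. Run the borrowed reagent beside it, together with an isotype bearing a similar amount of Melan-A peptide. Titrate over roughly 0.3–120 nM and work below saturation. Give separate aliquots 100 µg/ml unlabelled anti-CLEC9A, 15 µM free unlabelled peptide, or both, 15 minutes before staining. For each population, divide the drop in median fluorescence by the unblocked signal above background.

The peptide is implicated if the cDC2 shift appears with both conjugates, survives receptor blockade and fades with free peptide. In that event, withdraw the expression claim and tell the vaccine group. They should consider a longer peptide or a genetic antigen fusion, then retest its selectivity.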